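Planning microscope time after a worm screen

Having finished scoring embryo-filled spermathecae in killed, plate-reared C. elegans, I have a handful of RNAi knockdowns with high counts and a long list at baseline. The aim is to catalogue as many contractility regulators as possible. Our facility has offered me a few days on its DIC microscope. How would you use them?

Best answer: Most people would film the high scorers and discard everything else. However, a baseline scorer can fail most transits when held still, perhaps because locomotion had been helping its embryos out. How often this happens is unknown.

Your high scorers have already earned follow-up, so reserve time for the others, beginning with paralogs and pathway partners of hits. Film first ovulations in live, bead-immobilized young adults, and compare completion and timing with controls mounted alike. Exclude a gene only when its movies also look normal. List anything unfilmed as unresolved.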